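A strong effect in one portion of the data shrinks when combined with portions that lack it. Psychologists, for example, measure learning by how much responses slow when a rehearsed sequence is replaced. Because people quickly begin adjusting, a score covering the whole block probably underestimates the first setback, so early responses are better scored separately.

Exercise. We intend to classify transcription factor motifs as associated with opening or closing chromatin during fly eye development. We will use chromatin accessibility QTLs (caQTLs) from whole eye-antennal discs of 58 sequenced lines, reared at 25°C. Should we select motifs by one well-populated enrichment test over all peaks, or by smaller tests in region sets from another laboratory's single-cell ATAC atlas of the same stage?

Solution. The larger test gains its numbers by merging cell types. Peaks controlled by a local factor match the early responses, and the remaining peaks match the rest of the block, adding observations but little signal. That factor's enrichment fades, and its motif never reaches classification. Whereas trials can be divided by their order, bulk peaks carry no cell labels, so outside information is needed.

Choose the atlas, whose different origin is harmless because it only supplies regions. Within each cell type's set, compare caQTLs with non-associated SNPs from the same set. For every motif, calculate delta as the score of the more accessible allele minus that of the less accessible one. An absolute delta above 2 is a starting cutoff for disruption, depending on your scale. Apply Fisher's exact test, correcting across motifs and sets. Then sum delta over each set's caQTLs, reading positive totals as opening and negative totals as closing.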